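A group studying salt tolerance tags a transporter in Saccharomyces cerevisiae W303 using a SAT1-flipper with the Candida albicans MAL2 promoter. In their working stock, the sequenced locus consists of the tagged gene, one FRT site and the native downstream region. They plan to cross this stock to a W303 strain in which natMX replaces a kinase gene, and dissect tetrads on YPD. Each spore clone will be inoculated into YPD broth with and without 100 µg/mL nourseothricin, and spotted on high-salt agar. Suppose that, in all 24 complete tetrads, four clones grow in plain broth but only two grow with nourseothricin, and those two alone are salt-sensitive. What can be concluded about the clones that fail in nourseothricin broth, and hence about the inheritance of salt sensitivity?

The sequenced locus has the tagged gene, one FRT site and native downstream DNA. That is what remains after the flipper excises, taking both SAT1 and the recombinase with it. Any leakiness of the MAL2 promoter in Saccharomyces therefore no longer matters, and natMX should be the only resistance marker in this cross.

Could a few cells in the stock have kept the cassette? A rare survivor would seldom found the diploid, and an unlinked second marker would give three or four resistant spores in roughly five tetrads out of six. Here all 24 have exactly two, as one heterozygous marker predicts.

Next I wonder whether the drug could stop a natMX carrier before it makes enough protective enzyme. That race matters just after transformation, but a spore colony has been expressing the marker for some twenty generations, and 100 µg/mL is an ordinary dose. Growth in plain broth excludes dead inocula. Spontaneous resistance is far too rare to supply exactly two growers every time.

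The salt test uses separate agar, so drug injury cannot explain it. All 48 resistant clones are salt-sensitive, and all 48 others are tolerant. An unlinked determinant would typically give that arrangement in one tetrad in six, or at best one in two if both loci hugged their centromeres. Even then, 24 in succession has odds below one in ten million. The tag, if unlinked, should fall about equally into both groups, so it cannot explain the split either. A second mutation within roughly six centimorgans of the deletion could, however, have escaped recombination.

I conclude with high confidence that the clones failing in nourseothricin lack natMX and inherited the intact kinase gene, and that salt sensitivity segregates 2:2 as a single locus tightly linked to the deletion. Loss of the kinase is very probably the cause, and I would restore the gene in one sensitive clone before calling that proven.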